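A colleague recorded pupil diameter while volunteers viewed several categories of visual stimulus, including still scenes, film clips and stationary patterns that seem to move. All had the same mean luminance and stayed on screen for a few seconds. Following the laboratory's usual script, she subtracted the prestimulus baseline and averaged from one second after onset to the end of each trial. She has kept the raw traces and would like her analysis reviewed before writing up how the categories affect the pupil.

The most important revision is to restore the first second. It is usually dropped as light reflex, but responses to luminance-matched categories can separate about 350-500 ms after onset. Illusions may cause a brief constriction while other stimuli cause dilation. Her window would capture mainly the recovery, inflating the illusion score and perhaps making it look like simple dilation. She should proceed as follows.

1. Use the mean baseline-corrected diameter from onset to offset as the primary score, with one window for all categories. The short response they share dilutes differences only slightly.
2. If that shared portion must go, locate its end in pilot traces from the same display. It may last roughly 350 ms.
3. Fit diameter = a + b × time over about 400-650 ms, and compare b between categories within participants. A negative slope exposes constriction even when the mean is near zero.
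4. For longer trials, add prespecified early and late means, divided at two seconds for instance. Plot the complete traces and state whether omitting the first second alters the conclusion. Inspect absolute diameter at any plateau, since a pupil near 8 mm can barely widen.
5. Pair each illusion with a pattern that looks stationary but has similar luminance, colour and shapes, and ideally similar contrast and spatial frequency.
6. Obtain everyone's motion rating for every image after recording. Compare people who did and did not see the same image move, and confirm that their gaze was similarly steady.

The timings rest on limited evidence, so her own traces must confirm them. Early overlap does not show that the light reflex is over, and a brighter onset may prolong its dominance. Contrast also remains a possible explanation. She should describe early differences as stimulus-specific unless the controls support a perceptual reading.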